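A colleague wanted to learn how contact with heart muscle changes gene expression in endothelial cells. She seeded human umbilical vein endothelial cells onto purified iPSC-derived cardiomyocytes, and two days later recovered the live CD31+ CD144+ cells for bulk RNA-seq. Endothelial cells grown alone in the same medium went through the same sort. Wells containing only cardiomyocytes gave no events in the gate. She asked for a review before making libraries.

Her sort is appropriate. This gate causes trouble when an iPSC differentiation produces both endocardial and vascular cells and the pool is read as endocardium. In that setting, one collects LEPR+ CLDN5− cells and sets the CLDN5+ cells aside. Her endothelium, however, comes entirely from the umbilical vein cells she added, since the cardiomyocyte preparation contributes none. There is no second endothelial lineage to exclude, and removing CLDN5+ cells would discard cells she means to study. She should make the libraries and compare the two conditions as planned.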